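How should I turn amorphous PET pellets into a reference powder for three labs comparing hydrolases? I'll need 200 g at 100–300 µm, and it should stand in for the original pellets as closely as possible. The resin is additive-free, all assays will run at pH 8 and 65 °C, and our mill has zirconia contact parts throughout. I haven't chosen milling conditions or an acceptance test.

Best answer. People often fret about steel wear debris inhibiting enzymes, but your zirconia parts rule that out.

Think instead about asking a heavily worked material to represent an unworked one. The customary test of sameness is crystal content, which overlooks any change within the disordered portion. Chains there can become constrained, and so less open to attack, without ever forming a lattice.

For your pellets, that means grinding can convert the mobile amorphous fraction (MAF) into a less degradable rigid amorphous fraction (RAF) at nearly constant crystallinity. Frictional heat is probably responsible. All three labs could agree beautifully and still underestimate what their enzymes can do on the original resin.

Freeze the pellets in liquid nitrogen, keep the mill cold, and hold back some whole pellets. Dry both materials at room temperature, then run triplicate 5–10 mg samples by differential scanning calorimetry, from 0 to 300 °C at 10 °C/min, with heat capacity calibrated. Use the first heating. Crystallinity is the melting enthalpy minus the magnitude of the cold-crystallisation enthalpy, divided by 140 J/g. MAF is the height of the heat-capacity step at the glass transition divided by 0.405 J/(g·K), and RAF is the remainder. Ship the powder only if all three match the pellets, provisionally within three points for crystallinity and five for MAF and RAF, refining those limits from your replicates.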